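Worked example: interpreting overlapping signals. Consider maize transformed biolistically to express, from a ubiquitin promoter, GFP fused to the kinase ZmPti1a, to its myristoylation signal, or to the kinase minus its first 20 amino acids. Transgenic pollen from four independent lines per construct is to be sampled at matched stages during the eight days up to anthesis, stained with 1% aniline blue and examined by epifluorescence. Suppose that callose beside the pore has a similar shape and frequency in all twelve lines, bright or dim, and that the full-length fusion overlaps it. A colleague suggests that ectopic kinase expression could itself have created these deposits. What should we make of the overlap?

I'll follow the callose first. It is made at the plasma membrane and left in the wall, so a kinase at that membrane could plausibly increase its synthesis or delay its removal. If that created these deposits, though, I'd expect them to depend on the kinase's presence, location or dose. The myristoylation-signal fusion has no kinase domain, and the truncated fusion lacks the membrane anchor, yet both show the same callose as the full-length fusion. Bright and dim lines agree too. Even an effect that saturated at low expression couldn't explain deposits in four lines with no added kinase. I would need all three proteins to induce the same structure equally, across independent insertions, which is very unlikely.

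Could sampling have left the normal grains behind? Callose comes and goes during development, but the stages are matched, and I see no reason why collection or staining would selectively remove deposit-free grains from the kinase-free lines. Aniline blue then reports the callose in each line on the same terms.

Next I follow the light to the camera. Stained callose emits blue-green light that can pass a GFP emission filter, which could imitate overlap. However, the fluorochrome is excited mainly by ultraviolet and violet light, and only weakly by the blue light normally used for GFP. Any leakage would also mark the deposits about equally in all twelve lines, regardless of construct or expression, so the planned images would expose it. With ordinary separate filter sets, I wouldn't expect it to dominate.

I would therefore read the overlap as the full-length fusion lying at a normal site of callose deposition beside the pore. The comparison among constructs argues strongly against the colleague's suggestion. At epifluorescence resolution, this fits kinase in the membrane next to callose in the wall, although it doesn't show that ZmPti1a binds callose or controls its synthesis.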